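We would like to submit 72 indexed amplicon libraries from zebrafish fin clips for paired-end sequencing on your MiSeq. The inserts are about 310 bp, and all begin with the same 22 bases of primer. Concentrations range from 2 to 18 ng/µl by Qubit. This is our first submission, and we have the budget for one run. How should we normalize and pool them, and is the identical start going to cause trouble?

Dilute each library to 4 nM and pool equal volumes. The identical start does matter, because the MiSeq needs base diversity in the early cycles to locate clusters and calibrate, but about 20% PhiX and a lighter loading normally take care of it. Mark the submission as low-diversity amplicons so that we set it up that way.

Calculate molarity from the full library length, which will be about 450 bp if your 310 bp excludes adapters. The concentration in nM is ng/µl multiplied by 1,000,000, divided by the product of 660 and the length. That puts your libraries at roughly 7 to 60 nM, so all are usable. Dilute in 10 mM Tris at pH 8.5, pipetting at least 2 µl each time, then combine 5 µl of each. Keep the leftovers.

Check a few libraries on a TapeStation or gel first, including the weakest, because Qubit also counts adapter dimers, which cluster very efficiently. If you see them, clean the affected libraries with 0.8× beads and remeasure before pooling. Please send at least 30 µl of the pool, ideally with a trace and a qPCR concentration, since accurate loading is your best protection with only one run.

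I'd choose a v2 kit with 2 × 250 reads, which overlap comfortably across your insert, and load at around 6 to 8 pM. Expect on the order of 100,000 read pairs per library. If you are only genotyping, the 500-cycle Nano kit is cheaper and should still give several thousand each. The standard kit is better for rare alleles or complex barcodes. Staggered primers would reduce the PhiX needed in future, but aren't worth remaking these libraries for.

Include a sample sheet with the index sequences and kit name, and confirm that all 72 combinations are unique. Tell us too if your design needs custom sequencing primers, as those must be added before the run starts.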